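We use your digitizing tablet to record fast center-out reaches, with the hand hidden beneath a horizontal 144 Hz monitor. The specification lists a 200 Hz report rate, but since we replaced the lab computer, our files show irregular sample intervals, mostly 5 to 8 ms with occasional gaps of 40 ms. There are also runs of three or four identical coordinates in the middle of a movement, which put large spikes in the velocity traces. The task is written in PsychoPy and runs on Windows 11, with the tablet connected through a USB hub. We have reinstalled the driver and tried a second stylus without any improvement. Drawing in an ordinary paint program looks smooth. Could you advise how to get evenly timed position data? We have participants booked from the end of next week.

Most likely, PsychoPy is reading the pen as a mouse once per frame (6.9 ms), repeating old positions when Windows delivers updates late. Paint programs hide this by buffering and smoothing.

1. Connect the tablet directly, disable USB selective suspend and turn off Windows Ink in the driver.
2. Log frame intervals. If the 40 ms gaps match dropped frames, run full screen on one monitor and save data between trials.
3. Read buffered, timestamped pen packets through Wintab, for example with PsychoPy's ioHub, which should give roughly 5 ms spacing. If gaps persist, use the old computer for your bookings and send us a log.

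For existing files, remove mid-movement repeats, interpolate to 200 Hz and low-pass filter at 10 to 15 Hz before differentiating. Flag trials with gaps near peak velocity.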